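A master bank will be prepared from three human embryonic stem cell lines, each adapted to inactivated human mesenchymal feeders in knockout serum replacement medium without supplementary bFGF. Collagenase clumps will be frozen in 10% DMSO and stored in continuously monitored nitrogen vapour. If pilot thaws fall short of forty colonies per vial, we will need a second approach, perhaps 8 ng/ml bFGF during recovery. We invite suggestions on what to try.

Review. Poor thaws usually raise fears of warming in storage, but continuous monitoring would reveal that.

I am more concerned that the method and its fallback both draw on experience with a different system. Whether a treatment protects cells depends on what else surrounds them, so two measures borrowed from one source can fail together, and their joint failure looks like proof of bad material. Here those measures are intact clumps and added bFGF, both standard on mouse feeders. The first is likely to limit colony numbers and the second to reduce them further, and three sound lines might be written off.

On human mesenchymal feeders, bFGF lowers recovery increasingly with dose, and in unfrozen single cells, withholding it for just the first two days only partly restores colony formation. Freezing Accutase single cells, by contrast, gives more colonies than freezing collagenase clumps, with no ROCK inhibitor. This probably reflects more starting units and more uniform cryoprotection, though the evidence is too slight to promise a particular gain.

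Please make single cells the alternative, and include them in the first pilot. Treat each well with 1 ml of Accutase at 37°C for about nine minutes, dilute with 4 ml of medium, strain, pellet and freeze one well per vial. Thaw both preparations into triplicate feeder wells, with no bFGF at any stage. Choose on undifferentiated, alkaline phosphatase-positive colonies per harvested well at about day 12. Because single-cell handling can select abnormal clones, verify karyotype and pluripotency markers before committing the bank.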